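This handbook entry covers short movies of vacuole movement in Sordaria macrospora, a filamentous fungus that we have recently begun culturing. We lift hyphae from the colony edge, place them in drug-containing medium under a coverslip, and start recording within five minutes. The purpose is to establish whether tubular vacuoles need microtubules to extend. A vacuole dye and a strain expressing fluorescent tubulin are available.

Titrate nocodazole into the hundreds of micromolar before scoring vacuoles.

1. Make a 33 mM DMSO stock, so that high doses add only about 1% solvent.
2. Mount the tubulin strain in approximately twofold increments between 30 and 350 µM. Yeast doses may fail, since the related Podospora retains bundles at 175 µM and needs about 350 µM.
3. Take the lowest dose clearing bundles within five minutes, with matching DMSO controls, because leftover bundles could sustain movement.
4. Recheck tubulin during experiments, because reports conflict and Sordaria may need less.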